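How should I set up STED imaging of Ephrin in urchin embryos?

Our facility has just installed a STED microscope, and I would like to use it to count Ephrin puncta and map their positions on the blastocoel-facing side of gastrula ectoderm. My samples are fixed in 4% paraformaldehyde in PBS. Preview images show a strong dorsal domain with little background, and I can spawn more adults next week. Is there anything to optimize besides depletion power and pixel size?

Best answer: Most Ephrin signal in a well-preserved urchin embryo lies on cytonemes, which ordinary buffered formaldehyde fails to retain. These actin-containing extensions are 0.1–0.2 µm across and run up to 15 µm from the basal ectoderm. Your dorsal domain looks convincing because the cell bodies still stain, but extra resolution cannot recover missing structures. You would be counting the leftovers. Seawater formaldehyde and cold methanol have the same drawback, so spawn again and switch to PEM fixative.

1. On the day, mix 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8 with formaldehyde at a final 4%.
2. Gather live gastrulae in as little seawater as possible, so that carried-over calcium doesn't exhaust the EGTA.
3. Flood them with 20 or more volumes and leave them to sink for 20 minutes at room temperature.
4. Rinse gently with PBS. Test a portion with phalloidin alongside seawater formaldehyde controls, and try a version of PEM containing 0.2% Triton X-100. Keep whichever gives long projections without collapsing the blastocoel.
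5. Block and label, using STED-compatible dyes and checking that any co-stain tolerates PEM.
6. Find the ectoderm edge-on in confocal mode, mark its base using DIC, and make your STED field include at least 15 µm of the cavity.
7. Confirm that strings of puncta follow actin. Ventral ectoderm is a handy negative control, as it has cytonemes without Ephrin. Live membrane-GFP imaging will show whether the projections are there before fixation.

Don't skip step 4. The case for PEM is qualitative and rests on this ligand in one species, and the concentrations, volume and temperature are borrowed from general practice. Compare brightness only among samples fixed alike, and remember that puncta on a cytoneme do not prove it is needed for signaling.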